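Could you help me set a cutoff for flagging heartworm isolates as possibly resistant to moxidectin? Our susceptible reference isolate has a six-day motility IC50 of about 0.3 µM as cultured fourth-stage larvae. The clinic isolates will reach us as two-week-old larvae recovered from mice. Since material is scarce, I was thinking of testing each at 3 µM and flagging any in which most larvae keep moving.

That cutoff could flag every isolate. Cultured larvae are stunted and unusually sensitive, while even susceptible mouse-reared larvae may need tens of micromolar for paralysis. First rear your reference isolate in mice, then test matched vehicle and 0.3, 3, 10, 30, 60 and 100 µM, checking that the drug stays dissolved. The size of the shift is only roughly known, so you need this baseline of your own. Compare clinic isolates over the same range, and seek independent confirmation of resistance, because a high paralysis IC50 does not establish treatment failure.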